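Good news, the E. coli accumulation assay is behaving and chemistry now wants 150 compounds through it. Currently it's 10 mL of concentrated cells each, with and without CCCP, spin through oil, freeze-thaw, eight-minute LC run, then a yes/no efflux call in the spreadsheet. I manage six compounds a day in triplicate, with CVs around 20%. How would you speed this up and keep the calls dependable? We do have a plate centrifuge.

I'd move to 96-well deep-well plates and shorten the LC run. Start with 0.5 mL of cells at OD600 around 5, keeping your current dose and timing. Plate centrifuges are generally too slow for dependable oil separation, so pellet cold at 3,000 to 4,000 g for five minutes and wash once quickly with ice-cold buffer, moving to a fresh plate to leave adsorbed compound behind. Replace freeze-thaw with shaking in 200 µL of 80% methanol containing internal standard.

Washing can lose compound, so first compare about ten you've already measured through oil, including weak accumulators. If they disagree, try filter plates, or keep the oil and scale down to microtubes.

Twelve compounds in triplicate, with and without CCCP, leave 24 wells for cell-free blanks, a known substrate and a non-substrate. With a three-minute LC cycle, each plate takes about five hours, so two plates daily covers the set twice, on independent cultures, in about three weeks. If LC becomes limiting, pool extracts with distinct masses, but incubate compounds separately because they can compete for pumps.

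Report ratios with confidence intervals, and add an uncertain category. At 20% CV, triplicates give roughly 16% standard error on the ratio, so call above twofold positive, below 1.3-fold "no CCCP effect detected", and retest the rest through oil. Avoid recording "no efflux", because a dose that shifts your control may not shift every pumped compound. Confirm the compounds chemistry cares most about, including negatives, in a tolC mutant, since CCCP also alters uptake.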